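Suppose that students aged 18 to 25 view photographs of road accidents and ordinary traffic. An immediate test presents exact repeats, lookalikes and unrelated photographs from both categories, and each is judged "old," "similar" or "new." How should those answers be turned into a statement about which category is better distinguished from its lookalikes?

Each lookalike receives one answer, so its three response proportions, P, sum to one. With everything else fixed, moving answers from "new" to "similar" raises P(similar | lookalike) − P(similar | unrelated) and lowers P(new | lookalike) − P(new | repeat). Two reasonable scores can therefore conflict.

For young adults tested immediately on scenes, they do: the first favors emotional scenes and the second neutral ones. The algebra cannot say which reflects discrimination better.

Report both, per person and category. If they disagree, call the result scoring-dependent, and try a forced choice between originals and their lookalikes in fresh participants before choosing a winner.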